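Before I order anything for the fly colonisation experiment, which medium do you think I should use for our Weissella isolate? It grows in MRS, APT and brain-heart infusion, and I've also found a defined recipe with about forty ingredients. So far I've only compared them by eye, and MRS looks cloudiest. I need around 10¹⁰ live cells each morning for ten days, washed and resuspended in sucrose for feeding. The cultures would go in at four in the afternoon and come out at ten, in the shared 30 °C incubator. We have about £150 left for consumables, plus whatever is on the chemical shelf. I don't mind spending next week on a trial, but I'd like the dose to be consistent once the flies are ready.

I'd use MRS. It already works, and at a typical 10⁹ CFU/ml you need only about 10 ml a day. Growing 40 ml daily gives you a margin, and a litre covers the trial too, so a small pack plus agar should fit your budget. Skip the defined medium.

The main risk is that 18 hours leaves the cells sitting in acid and dying, which cloudiness won't reveal. Next week, inoculate MRS at 0.1% and 1%, grow it without shaking at 30 °C on your real schedule, and measure OD, pH and CFU after washing into sucrose. Also try MRS raised to pH 7.5, 8.5 and 9.0 with NaOH after autoclaving, then filter-sterilised. Starting well above the growth optimum can leave more cells alive at harvest, probably by offsetting their acid. Your isolate may not benefit or tolerate the highest values, so choose by live counts at 18 hours. Include APT if you have some, and switch only if it gives clearly better live counts. If viability is poor, try a smaller inoculum or brain-heart infusion, which has less sugar and acidifies less. Repeat the best condition on three days to establish CFU per OD.

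For consistency, freeze about twenty single-use aliquots in 20% glycerol and start from one each afternoon. Each morning, spin at about 4,000 g for ten minutes, wash in saline, resuspend in sucrose to your calibrated OD and plate a sample to record the actual dose.

During the trial, also count the suspension after a full feeding period. Many Weissella make dextran from sucrose, so watch for sliminess and add the sucrose just before feeding.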